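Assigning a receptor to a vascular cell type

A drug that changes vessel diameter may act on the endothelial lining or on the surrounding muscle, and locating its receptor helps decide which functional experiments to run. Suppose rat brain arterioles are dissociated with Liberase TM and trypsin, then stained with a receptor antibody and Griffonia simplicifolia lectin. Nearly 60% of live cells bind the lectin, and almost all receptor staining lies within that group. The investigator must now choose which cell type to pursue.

Provisionally assign the receptor to smooth muscle, and verify the assignment before designing functional work. The lectin's reputation as an endothelial marker in mouse brain invites the opposite conclusion. In rat arteriolar digests of this kind, however, it tends to bind muscle cells while sparing endothelium, so the customary reading could direct the whole project at the wrong layer.

This behavior is not seen consistently across laboratories and needs a local check. Stain for lectin binding, CD31, CD11b and the receptor in separate channels, and gate live single cells. Lectin and CD31 should define distinct populations. Extensive overlap means that lectin binding cannot settle the question.

Next, measure receptor signal in CD31-positive endothelium and in lectin-positive cells negative for both CD31 and CD11b. Sort the latter for quantitative RT-PCR, comparing them with whole cortex and the cells bearing CD31 or CD11b. Enrichment of Acta2 and Myh11, with depletion of endothelial, myeloid, glial and neuronal markers, supports pursuing smooth muscle. Lectin staining in tissue sections requires its own validation.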